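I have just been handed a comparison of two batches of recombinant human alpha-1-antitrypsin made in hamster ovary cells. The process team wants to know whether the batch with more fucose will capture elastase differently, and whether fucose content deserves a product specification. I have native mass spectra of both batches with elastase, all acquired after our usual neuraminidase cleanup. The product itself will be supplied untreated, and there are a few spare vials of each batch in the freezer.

My spectra describe something we will never supply. Can I trust them because the fucose is still attached? I don't think so. Plasma M1V loses its fucose advantage when desialylated, apparently because core fucose acts through the arm tips. Equal ratios in my files could therefore hide a real difference in the product.

I cannot simply assume the plasma behavior either. Hamster cells link sialic acid differently, and even the M3 variant lacks the effect. I need to look up our variant and measure this material.

I will split the spare vials into untreated and fully desialylated portions and give each the same limiting elastase dose. For peaks differing only by fucose, 146 Da, I will calculate R = complex/free and F = R(one fucose)/R(none), over at least three independent runs.

If F exceeds one only before digestion, the digested forms can share a reference, but the specification must rest on untreated protein. If it is within tolerance of one in both, uncertainty included, I have no evidence of a fucose effect. If the untreated peaks will not resolve, I will report the question as open.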